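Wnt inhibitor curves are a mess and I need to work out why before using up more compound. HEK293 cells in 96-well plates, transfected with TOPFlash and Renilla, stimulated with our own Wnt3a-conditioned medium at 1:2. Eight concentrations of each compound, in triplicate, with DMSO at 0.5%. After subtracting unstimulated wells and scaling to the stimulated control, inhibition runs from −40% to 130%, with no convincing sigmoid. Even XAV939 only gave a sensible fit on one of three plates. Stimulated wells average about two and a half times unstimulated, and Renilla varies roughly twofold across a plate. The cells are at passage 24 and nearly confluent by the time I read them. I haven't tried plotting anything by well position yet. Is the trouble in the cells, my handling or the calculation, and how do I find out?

My best bet is weak stimulation, with the calculation magnifying the noise. At 2.5-fold induction, a 20% error in a stimulated well becomes about 33 percentage points of inhibition. Aim for at least tenfold.

First, plot your existing firefly, Renilla and ratios by well position. Then run one plate without test compounds, comparing a conditioned medium dilution series, control medium, recombinant Wnt3a (100 ng/ml) and CHIR99021 (5 µM).

- If only your medium performs poorly, it is weak. Make a fresh batch with serum, which stabilises Wnt3a, or add R-spondin (25 to 100 ng/ml).
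- If everything performs poorly, suspect the cells or transfection. Thaw an earlier vial, stimulate at 50 to 60% confluence and read after 16 to 24 hours. Passage 24 alone is not alarming.
- Edge effects or row patterns point to handling. Transfect in bulk before plating, fill outer wells with PBS and add liquids gently, as HEK293 cells detach easily.
- If the ratio is noisier than firefly alone, check that Renilla is well above background. If it falls with dose, suspect toxicity.

Your calculation is fine, provided you use each plate's own DMSO-matched controls, ideally eight of each. Resume testing when Z′ approaches 0.5 and XAV939 fits reproducibly. If variation persists, switch to a stable SuperTOPFlash line.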